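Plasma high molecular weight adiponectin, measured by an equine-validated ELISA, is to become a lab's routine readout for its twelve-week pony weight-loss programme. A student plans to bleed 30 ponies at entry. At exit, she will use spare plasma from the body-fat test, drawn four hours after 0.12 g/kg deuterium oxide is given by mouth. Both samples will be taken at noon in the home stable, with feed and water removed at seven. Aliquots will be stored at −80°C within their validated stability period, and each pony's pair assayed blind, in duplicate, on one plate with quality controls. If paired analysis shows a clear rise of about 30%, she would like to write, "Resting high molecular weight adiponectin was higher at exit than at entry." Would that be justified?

The main procedural difference between the samples is that only the exit bleed follows deuterium oxide, so the question is whether dosing could produce the rise or make "resting" inaccurate.

With body water at roughly 60% of mass, 0.12 g/kg adds about 0.02% heavy water, comparable to the natural deuterium background. That is far too little to disturb protein secretion, multimer assembly or antibody binding. A 250 kg pony would receive only about 30 g, so the effect on plasma volume is also negligible.

Oral dosing might cause brief stress. However, adiponectin is an abundant protein with a fairly slowly changing circulating pool, and momentary handling four hours earlier is not a credible source of a 30% rise. Time of day, location and the five hours without feed or water are the same on both occasions.

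Entry aliquots will be stored twelve weeks longer, and degradation would mimic an increase, but they remain within validated stability. Assaying each pair blind, in duplicate, on one plate deals with plate variation and observer bias.

Season, diet or exercise could contribute to a change over twelve weeks, and without a comparison group their effects cannot be separated from those of weight loss. Her sentence, though, says only that the concentration was higher at exit, which holds whichever of them is responsible.

If the paired analysis shows the clear rise described, the sentence is justified, and she can use the spare plasma as planned.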